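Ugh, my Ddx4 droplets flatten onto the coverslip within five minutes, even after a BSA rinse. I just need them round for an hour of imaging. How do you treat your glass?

I'd use Pluronic F-127 on hydrophobic glass. A BSA rinse leaves a patchy layer that condensates readily wet, whereas F-127 forms a dense PEG brush that usually keeps them round for hours.

1. Sonicate #1.5 coverslips in 2% Hellmanex for 15 minutes, rinse thoroughly with water, then soak in 1 M KOH for 15 minutes. Rinse again and dry completely.
2. Cover the glass with Sigmacote for about a minute in a fume hood, let it dry, rinse with isopropanol and dry again. Water should bead up strongly. Don't skip this step, because F-127 anchors poorly to bare glass.
3. Attach your spacer or well, then add 0.5% F-127 in buffer for 30 to 60 minutes.
4. Wash five times with your droplet buffer, always leaving a little liquid behind, since drying ruins the layer.
5. Add the sample without touching the bottom with the tip, seal the chamber, and allow five to ten minutes for settling. Keep the temperature steady, as Ddx4 droplets dissolve on warming.

Try one chamber before committing much protein, and take a quick z-stack at five minutes and an hour, because a dome also looks round from above. If droplets spread only in patches, suspect dirt, scratches or drying. If they spread everywhere, check that water really beaded after the Sigmacote.

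Should they still wet, switch to covalent PEG, which is also the better choice if you want no surfactant present. Incubate freshly plasma-cleaned glass in about 5 mg/mL mPEG-silane (5 kDa) in 95% ethanol with 1% acetic acid for an hour or two at 60 to 70 °C in a closed container, then rinse well. Use fresh reagent, since moisture spoils it. If you need to image today, try 1% F-127 for an hour on an untreated, hydrophobic polymer-bottom imaging dish.

Well-passivated droplets can roll around, so move the stage slowly and avoid adding liquid once they have settled.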